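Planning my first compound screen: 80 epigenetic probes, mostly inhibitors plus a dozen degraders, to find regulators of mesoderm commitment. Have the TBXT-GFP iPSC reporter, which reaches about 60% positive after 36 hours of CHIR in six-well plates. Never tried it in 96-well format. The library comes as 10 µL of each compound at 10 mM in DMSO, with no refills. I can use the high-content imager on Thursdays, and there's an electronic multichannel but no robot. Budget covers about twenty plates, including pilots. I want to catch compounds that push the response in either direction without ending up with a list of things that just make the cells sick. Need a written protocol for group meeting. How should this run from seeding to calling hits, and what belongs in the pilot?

I'd screen at two doses in three independent runs, with CHIR tuned to give 40 to 50% GFP so you can see shifts both ways. Allow four plates for pilots, twelve for screening and four for confirmation.

1. Use two pilot plates to cross density (try 2,000 to 10,000 cells per well) with CHIR (half to 1.25 times your usual dose), including mock pretreatment in 0.1% DMSO. Repeat the best condition twice, aiming for Z′ above 0.4 between no CHIR and maximal CHIR.

2. Dilute 2 µL of each stock to 1 mM in DMSO, make a 0.1 mM plate from that, and freeze aliquots. Screen at 1 and 0.1 µM, using intermediate dilutions in medium. Two doses help separate activity from toxicity.

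3. Seed single cells on Saturday in coated imaging plates with 10 µM Y-27632, resting them for 20 minutes at room temperature for even settling. Fill the outer wells with PBS. The inner 60 hold 40 compounds, 12 scattered DMSO controls, four no-CHIR wells and four maximal-CHIR wells. Change positions between runs.

4. Remove Y-27632 and add compounds on Sunday, refreshing on Monday. Add CHIR with compounds at 8 pm on Tuesday. Pretreat even with the fast degraders, since a target or its effects on chromatin may otherwise last through the first hours of commitment and hide a hit.

5. Fix at 8 am on Thursday in 4% paraformaldehyde for 15 minutes, stain with Hoechst and image. Record nuclear count, GFP intensity and percentage positive, thresholded on no-CHIR wells.

6. Call hits that differ from their plate's DMSO median by three robust standard deviations, in the same direction in at least two runs. Set aside wells below 70% of control cell number, and plot GFP against count, since density itself shifts the response.

7. Retest the best eight or so at four doses, staining for TBXT and SOX2. Include compound without CHIR to catch fluorescence or spontaneous differentiation, and inactive analogues where available. The sensitive window may differ by target, so if a plate is left, vary start and washout times separately for your top hits.

Treat negative methyltransferase inhibitors cautiously, as they may need four to six days of pretreatment to deplete their marks.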